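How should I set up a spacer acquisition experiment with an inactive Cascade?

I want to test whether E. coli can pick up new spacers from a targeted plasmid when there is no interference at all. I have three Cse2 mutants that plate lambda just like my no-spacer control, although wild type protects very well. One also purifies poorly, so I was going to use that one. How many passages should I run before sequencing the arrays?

Best answer: Before choosing passage numbers, establish that your mutant lacks interference. Otherwise you could attribute acquisition to an interference-free route while the cells are still destroying targets. Weak variants can look completely unprotected against phage, presumably because successive infection cycles mask partial defence. Poor purification does not prove inactivity either.

Screen all three by transformation, with wild type and the no-spacer strain alongside:

1. Induce cas genes and guide, then prepare at least three independent competent batches.
2. Electroporate separate aliquots with about 10 ng of compatible empty vector, protospacer-plus-PAM plasmid, or a matched seed escape mutant, and select for the plasmid.
3. Using colonies per microgram, compute log10(empty/target) per batch and subtract the no-spacer score.
4. Check that wild type scores near 2 and that escape and empty plasmids transform alike.

Any reproducible, target-specific drop disqualifies a mutant. Choose one whose confidence interval covers zero and stays below about 0.5, a suggested margin only. Evidence for this assay's advantage is narrow, so include a known weak variant. Then pilot your passages, describing interference as undetectable under these conditions.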